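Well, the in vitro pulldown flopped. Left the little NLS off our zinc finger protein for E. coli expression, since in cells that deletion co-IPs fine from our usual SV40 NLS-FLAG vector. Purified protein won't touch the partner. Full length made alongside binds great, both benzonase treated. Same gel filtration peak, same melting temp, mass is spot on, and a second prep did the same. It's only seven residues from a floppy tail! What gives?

Those seven residues are probably part of the binding site. Your vector's SV40 NLS is a similar basic patch and could have replaced them in cells, even from a distant site, while the bacterial protein has neither. Floppy tails often bind partners without affecting folding.

1. Purify the deletion with SV40 NLS-FLAG positioned exactly as in your vector, alongside a FLAG-only version. Rescue by the NLS would confirm it. Keep salt near 150 mM, since the contact is probably electrostatic.
2. If that fails, a bridging protein or modification may support binding in cells. Add lysate to the pulldown to test bridging, or phosphatase-treat the mammalian protein to test phosphorylation.

Meanwhile, co-IP the deletion with and without SV40 NLS, mixing separately expressed bait and partner lysates so localization can't interfere. If your NLS fits K(K/R)X(K/R), also change only X, which matters least to importin, to alanine and to something milder, with no added NLS. A mutant that stays nuclear but loses the co-IP implicates the motif beyond import. Use full length for further biochemistry.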